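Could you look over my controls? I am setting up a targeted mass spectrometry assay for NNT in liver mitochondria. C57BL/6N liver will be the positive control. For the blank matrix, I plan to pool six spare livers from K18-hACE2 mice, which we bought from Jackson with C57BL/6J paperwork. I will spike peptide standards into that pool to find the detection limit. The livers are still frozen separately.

Keep those livers separate until each is genotyped. K18-hACE2 was founded partly on SJL/J, which has intact Nnt, so even mice straight from Jackson may make the protein. All six could, and just one would put NNT into your blank.

Extract DNA from a piece of each liver and run a PCR that distinguishes intact from deleted Nnt, alongside known controls. Pool only homozygous deletion livers, since heterozygotes should also make full-length NNT. If none qualifies, find verified deficient donors. Test replacements from a backcrossed colony too, because carriers can persist there.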